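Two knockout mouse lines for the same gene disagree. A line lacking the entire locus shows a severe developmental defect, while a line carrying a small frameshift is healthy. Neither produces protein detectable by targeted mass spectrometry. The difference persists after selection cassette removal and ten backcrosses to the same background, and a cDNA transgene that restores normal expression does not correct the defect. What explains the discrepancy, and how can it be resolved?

The full deletion probably removes something besides the coding sequence, most likely an enhancer for a neighbouring gene, or else an embedded noncoding RNA or a chromatin boundary. A frameshift leaves these intact, and a cDNA cannot replace them. Residual protein or genetic compensation in the frameshift line fits poorly, since the transgene should then rescue the deletion, provided it is expressed in the right cells at the right stage.

I'd work through it in this order:

- Inspect the deleted interval for annotated RNAs, conserved noncoding sequence, open chromatin and CTCF sites, using public data from the affected embryonic tissue.
- Run RNA-seq on that tissue from both lines and wild-type littermates, with about four embryos each, just before the defect appears. Look for deletion-specific changes within a megabase or so, and assay any embedded microRNA separately.
- Cross deletion carriers to a divergent strain and measure allele-specific expression. A neighbour altered only on the deleted chromosome shows a cis effect.
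- Delete the candidate element alone, preserving protein expression. Reproducing the defect, then rescuing it by restoring the RNA or neighbouring gene, would settle it.

Before making new mice, check the deletion line by long-read sequencing, because a rearrangement or tightly linked mutation can survive ten backcrosses. For now, I wouldn't attribute the defect to loss of the protein.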